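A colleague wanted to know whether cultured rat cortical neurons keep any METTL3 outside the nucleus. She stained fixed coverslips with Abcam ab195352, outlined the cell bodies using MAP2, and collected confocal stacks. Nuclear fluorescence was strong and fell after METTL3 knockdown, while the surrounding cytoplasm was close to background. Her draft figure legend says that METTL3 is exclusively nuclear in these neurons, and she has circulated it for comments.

These images cannot support the word "exclusively". Ab195352 gives little cytoplasmic staining even when METTL3 is there, and knockdown only establishes that the visible signal is specific. She should stain fresh coverslips with Proteintech 15073-1-AP, using depleted neurons to judge background in both compartments. Because the evidence comes from one laboratory, she should confirm cytoplasmic sensitivity in her neurons against clean fractions and, where possible, tagged METTL3. Ab195352 will serve for the fraction blots, where it detects both pools. For now, the legend should claim only that nuclear METTL3 is present.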